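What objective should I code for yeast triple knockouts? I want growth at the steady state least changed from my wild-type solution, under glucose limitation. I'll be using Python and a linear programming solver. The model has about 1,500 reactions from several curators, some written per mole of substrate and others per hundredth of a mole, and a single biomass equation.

Your curators have used different yardsticks. Add raw deviations measured that way and the finest yardstick dominates, because it turns a given change into the biggest number.

With MOMA, your per-hundredth reactions would be disproportionately hard to alter, encouraging detours through other pathways. Growth could be wrong in either direction, including false lethals, and the discrepancies build up as deletions are combined.

Summing over fluxes makes predictions depend on how equations are scaled, so minimize the change in metabolite turnover, which is independent of it. Split reversible reactions into nonnegative fluxes in the matrix S and reference w. For each intracellular metabolite, define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Minimize Σₘ(pₘ + nₘ), with pₘ and nₘ nonnegative, subject to tₘ(v) − pₘ + nₘ = tₘ(w), Sv = 0, your bounds, and zero flux through disabled reactions. Hold that optimum, break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero reference flux, and read growth from the biomass reaction.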